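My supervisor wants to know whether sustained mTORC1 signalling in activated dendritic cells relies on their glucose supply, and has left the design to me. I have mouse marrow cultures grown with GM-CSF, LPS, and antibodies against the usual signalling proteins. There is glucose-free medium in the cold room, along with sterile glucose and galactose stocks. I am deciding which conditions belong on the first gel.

A pS6K band reflects the cell's energy state, because AMPK suppresses mTORC1 when ATP runs low. Whatever I feed the cells in place of glucose can therefore change my answer. Galactose is tempting because it keeps them alive for days, but it also ends their nitric oxide production and lets respiration take over. I would see active mTORC1 and might wrongly dismiss glucose.

So my main comparison must be a descending glucose series with nothing substituted, running from 10 mM through 2 mM to zero. I will allow 8 hours of normal activation, wash into test media with dialysed serum, and wait around 20 hours. Rapamycin at 20 nM will show me what "off" looks like. I will believe a response if pS6K and pS6 weaken, pACC strengthens and the cells stay viable.

Galactose can have one lane as a contrast. HIF1α should vanish there too, so I cannot use it as a stand-in for mTORC1. Earlier times are not well established and would need their own pACC measurements.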